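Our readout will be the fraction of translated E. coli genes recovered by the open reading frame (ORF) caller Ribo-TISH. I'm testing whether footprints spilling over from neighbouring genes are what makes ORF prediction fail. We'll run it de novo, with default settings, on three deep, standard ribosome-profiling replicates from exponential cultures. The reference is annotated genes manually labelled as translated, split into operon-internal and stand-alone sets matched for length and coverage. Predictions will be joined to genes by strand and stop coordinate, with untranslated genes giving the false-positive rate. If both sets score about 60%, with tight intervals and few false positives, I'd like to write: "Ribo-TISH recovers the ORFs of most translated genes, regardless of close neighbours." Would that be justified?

The design deals with several obvious objections. Matching for length and coverage removes two major determinants of detection, and tight intervals would make similar recovery informative. Few calls among untranslated genes would argue against indiscriminate prediction. Weak triplet periodicity in standard bacterial profiling may limit Ribo-TISH, but that is part of the default performance being measured, and 60% would qualify as "most".

The remaining issue is whether the score can register the damage that neighbours would cause. A footprint is roughly 25 to 30 nucleotides long, whereas a typical E. coli gene is about 1,000. Spillover should therefore affect only a few percent of the gene at each end, leaving most of the evidence for translation intact. However, it could supply much of the signal around the start codon, especially where the upstream stop overlaps it or lies a few bases away. The choice of start is thus more exposed to interference than detection of the gene.

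Joining by strand and stop coordinate discards exactly that information. Every in-frame candidate start within an ORF shares its stop, so a correct prediction, an upstream extension and a severely truncated fragment all count as successes. With ATG, GTG and TTG available, a typical gene contains a dozen or more such candidates, and several even with ATG alone. Standard profiling also lacks the initiation-specific enrichment that would help choose among them. The untranslated genes cannot expose this error, because it occurs within genes that really are translated.

Both sets could consequently score 60% while, for illustration, complete ORFs were correct for 50% of stand-alone genes and only 20% of operon-internal genes. That difference may not exist, but the proposed readout would look the same either way. It would support saying that Ribo-TISH detects translation in about 60% of translated genes, at similar rates in the two sets.

The proposed sentence goes further and would not yet be justified. Before making a claim about ORF recovery, rescore the existing predictions requiring both start and stop to match the annotation, and report this beside the stop-only result. Keep the sentence only if exact recovery also exceeds half and remains similar in both sets.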